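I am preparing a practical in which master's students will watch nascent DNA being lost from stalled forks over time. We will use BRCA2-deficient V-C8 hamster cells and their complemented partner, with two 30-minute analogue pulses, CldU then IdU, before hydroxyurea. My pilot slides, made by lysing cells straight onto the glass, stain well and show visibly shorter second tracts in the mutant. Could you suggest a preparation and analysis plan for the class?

The choice of preparation turns on whether degradation removes both labelled strands. If it takes only one, as is proposed for RAD52-inhibited cells, the other still binds antibody, and S1 nuclease is needed to expose the loss. V-C8 cells are BRCA2-deficient and lose both, which fits your pilot. Keep lysing straight onto the glass.

1. Label both lines as planned, washing thoroughly after each pulse.
2. Collect one dish of each immediately to provide the starting length.
3. Put the others in your pilot's hydroxyurea concentration and collect them at two and four hours. Include an extra four-hour dish with 50 µM mirin.
4. Spread, fix, denature and stain all samples together.
5. Give students coded images and have them measure both segments of fibres that carry both colours.
6. Plot the median IdU/CldU ratio against time for each line.

Students should expect the complemented line to stay near one while the mutant declines. Mirin should lessen that decline, linking it to MRE11. They can read the shortening directly as loss of nascent DNA.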